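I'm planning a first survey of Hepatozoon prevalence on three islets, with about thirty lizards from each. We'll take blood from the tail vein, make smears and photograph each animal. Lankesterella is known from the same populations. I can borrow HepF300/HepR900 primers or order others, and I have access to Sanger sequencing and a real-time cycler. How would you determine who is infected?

People usually worry first about tail tissue missing infections, but you are collecting blood, which is the better material.

I would think harder about having two related targets in one sample. When sequences are copied together, a modest advantage compounds with every cycle, until the loser may be invisible. Plant geneticists meet unequal recovery when locating transposons: the two ends of one insertion can give wildly different read counts, probably owing to local sequence, and one may never appear.

For you, the rivals are Lankesterella and Hepatozoon. If the former prevails, co-infected lizards will look free of Hepatozoon, and prevalence will be underestimated most on the islet with most double infections.

With HepF300/HepR900, that is the way it goes. They were designed for Hepatozoon but preferentially amplify eimeriorinids such as Lankesterella in mixed infections, often leaving no hint in the trace. Any such read leaves Hepatozoon undetermined. I would screen everyone by melt-curve qPCR, with DNA at 10 ng/µl and plasmid standards from 5 to 500,000 copies. Set the cutoff where replicates start differing by more than one cycle, calibrate melting peaks with your own controls, and verify second peaks by sequencing. If you use the borrowed primers instead, retest every eimeriorinid-positive animal with the hemogregarine-specific HEMO pair before counting it negative.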